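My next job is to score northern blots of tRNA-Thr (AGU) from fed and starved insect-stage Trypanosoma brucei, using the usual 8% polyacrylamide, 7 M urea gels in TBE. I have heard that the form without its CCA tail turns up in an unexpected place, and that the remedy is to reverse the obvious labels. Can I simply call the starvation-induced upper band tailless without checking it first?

Yes, that is the right default for this system. Here tailless tRNA-Thr runs above the intact form, although it is three nucleotides shorter. The missing tail is most likely what holds it back.

Position alone would not prove the label, though. For proof, or with another tRNA, life stage, organism or gel, I would deacylate the RNA, ligate an adapter using a splint that demands complete CCA, and probe the body. The band that shifts has the tail.

For these blots, I will score the upper band as tailless.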